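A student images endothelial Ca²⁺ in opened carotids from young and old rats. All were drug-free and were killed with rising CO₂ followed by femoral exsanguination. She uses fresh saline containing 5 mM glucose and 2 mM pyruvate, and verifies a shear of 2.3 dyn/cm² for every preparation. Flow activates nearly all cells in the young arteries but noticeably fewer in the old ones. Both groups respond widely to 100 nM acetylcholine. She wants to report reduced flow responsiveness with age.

Question 1. When can tissue collection produce a misleading loss of flow responses while sparing acetylcholine responses?

Answer. This can happen after euthanasia with certain pentobarbital formulations, notably Pentoject. The suppression survives washing, and applied acetylcholine apparently bypasses the affected step. The evidence is limited to one laboratory's work on rat carotids.

Question 2. Could that account for her observation?

Answer. It could not, because her rats died by CO₂ and received no drugs. There is no barbiturate to validate and no reason to spend animals on a comparison of euthanasia methods. The young arteries also show that her apparatus evokes the expected response.

Question 3. How should she proceed?

Answer. She should carry out the ordinary analysis. For each rat, she divides responding cells by cells imaged, separately for flow and acetylcholine, and compares the age groups with the animal as the replicate. Shear was verified, and the acetylcholine responses argue against damage or poor loading. If the statistics support the difference, she can report reduced flow responsiveness in the older rats.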